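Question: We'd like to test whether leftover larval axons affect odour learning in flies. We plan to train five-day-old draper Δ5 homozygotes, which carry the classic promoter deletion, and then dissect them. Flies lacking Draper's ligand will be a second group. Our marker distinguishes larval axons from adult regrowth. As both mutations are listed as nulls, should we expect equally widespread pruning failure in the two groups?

Best answer: People will warn you about mistaking regrown axons for unpruned ones, but your marker deals with that. What catches my eye is that one mutation cuts the supply of a component while leaving the means to make it. A trickle can sustain a response that needs only a little, so the component looks dispensable.

Bacteriologists meet this with colicin N, a protein that makes E. coli leak potassium and needs a surface sugar to do so. Deleting the enzyme that attaches the sugar stops the leak. Deleting one that supplies its precursor barely helps, possibly because enough receptor is still made.

Δ5 is your supply mutant. It reduces transcription but retains some Draper, and you should expect most of its mushroom bodies to prune normally. Your learning test would mostly use properly pruned flies, and the mismatch between groups would tempt you to propose another receptor.

Use a draper coding null, which disrupts pruning with complete penetrance, as ligand loss does. Confirm on a pupal brain blot that every isoform is gone. Before training anything, score the null, Δ5, the ligand mutant and wild type side by side. Consider a redundant receptor only if the verified null remains the milder of the two pathway knockouts.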